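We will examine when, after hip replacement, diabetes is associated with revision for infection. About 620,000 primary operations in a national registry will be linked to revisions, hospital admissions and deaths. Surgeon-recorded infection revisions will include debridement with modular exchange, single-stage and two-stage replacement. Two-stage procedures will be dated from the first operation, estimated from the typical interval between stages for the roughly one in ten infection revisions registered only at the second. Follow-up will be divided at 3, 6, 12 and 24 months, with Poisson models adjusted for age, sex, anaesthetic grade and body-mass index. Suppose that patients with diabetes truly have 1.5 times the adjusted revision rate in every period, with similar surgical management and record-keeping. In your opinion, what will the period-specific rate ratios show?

The step most able to distort timing is the back-dating of two-stage revisions. Patients whose first stage went unregistered might be unusual, perhaps having emergency surgery or a long wait for reimplantation, so subtracting a typical interval could place their events in the wrong period. Errors of weeks or months matter most around the 3- and 6-month boundaries. To bias a rate ratio, however, they must move a different fraction of events in patients with and without diabetes. With similar management and record-keeping, and the same true ratio throughout, both groups lose and gain events in nearly the same proportions. The absolute rates may shift while their ratio is preserved.

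The scope for any residual difference is also small. As a rough illustration, if a third of the estimated dates crossed a boundary, about 3% of all events would be misplaced. Even a sizeable imbalance within that fraction would typically move a ratio by a few per cent, somewhat more in the short periods. Creating an apparent early or late effect would require a strong link between diabetes and missing records or staging delays, which the stated conditions exclude.

The other steps also remove patients or events. Counting only surgeon-recorded infection revisions misses unrecognised infections and washouts without exchange, but proportional losses cancel. Higher mortality with diabetes shortens follow-up, but linkage to deaths removes that person-time from the denominator, so it affects cumulative risk without itself distorting the rate among those still at risk.

The period-specific ratios should therefore all lie near 1.5, with no systematic trend. Assuming a few thousand infection revisions in total, the sparser periods might have intervals of roughly 1.1 to 2.1, so an individual estimate could miss significance without implying that the association disappears then. The plan is sound as it stands.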